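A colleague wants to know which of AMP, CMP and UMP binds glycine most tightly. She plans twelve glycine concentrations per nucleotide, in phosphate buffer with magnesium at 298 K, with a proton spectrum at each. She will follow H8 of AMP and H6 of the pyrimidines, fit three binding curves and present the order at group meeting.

The spectra will serve, but those three peaks could decide the winner for her. Under these conditions, AMP can look like glycine's best partner through H8 and its worst through H2. The cause is unsettled.

She should fit every resolved, nonexchanging proton separately, aiming for at least two per nucleotide. The model is δ = δ₀ + Δδmax·L/(Kd + L), with L the glycine concentration, or the quadratic form unless Kd far exceeds the nucleotide concentration. She should then plot log Kd, with bootstrap intervals, against each proton's largest shift change, marking plateaus.

If large, saturating shifts conflict, she should report them separately and check pH, magnesium and referencing. If the protons agree, or only small or nearly straight curves stray, she should rank by one shared Kd per nucleotide and show the individual values beside it. Such fits work for cyclodextrins and proteins, though their accuracy here is unproven.

Last, she should rerank with each proton dropped, and present only leads that exceed their uncertainty and survive every omission that leaves a well-constrained curve.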